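When does an empty patch of agar mean that nothing can grow there? Around most antibiotics, resistant E. coli mutants appear within two days. Around sulfonamides they grow so slowly that plates are kept for a week. A negative is informative only after the slow positives have had their chance.

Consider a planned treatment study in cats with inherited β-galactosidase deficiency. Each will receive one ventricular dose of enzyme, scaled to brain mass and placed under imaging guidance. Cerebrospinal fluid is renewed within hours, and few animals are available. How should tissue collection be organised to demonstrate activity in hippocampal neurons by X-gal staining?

Each animal can be scored only once, and the one rate in hand is a fast one. A cutoff based on it would count stragglers as failures. Fluid renewal suggests the equivalent of the two-day plate reading, while neurons may resemble the late colonies. Unlike a plate, however, a collected brain cannot be incubated further, so an early negative wastes an animal and may discredit a useful treatment.

In mice, staining remains mainly perivascular for a day and reaches hippocampal neurons by 48 hours, possibly because transport through tissue is slow. Feline timing must be established by a pilot. Begin at 48 hours, and include a collection at about 96. Compare neuronal layers with normal and untreated deficient tissue, recording vessels separately. If vessels alone are blue, lengthen the interval before raising the dose.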